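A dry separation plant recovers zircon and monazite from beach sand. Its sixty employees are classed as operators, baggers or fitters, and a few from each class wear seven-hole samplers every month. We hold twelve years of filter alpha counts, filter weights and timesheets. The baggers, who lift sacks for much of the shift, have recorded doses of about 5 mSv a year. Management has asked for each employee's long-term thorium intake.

Class averages may understate individual intake severalfold, so the baggers and other long-serving staff will be checked by bioassay.

1. We will measure particle size and verify sampler efficiency, because seven-hole heads can miss half or more of dust at 10 µm and above.
2. We will correct counts for self-absorption and calculate intake as arithmetic mean alpha concentration × hours × breathing rate ÷ 6, assuming chain equilibrium. Sack lifting takes 1.7 m³/h and light work takes 1.2. Baggers will be sampled individually and repeatedly.
3. After confirming that predicted excretion exceeds detection limits and dietary background, we will analyse repeated 24-hour urines by ICP-MS, alongside unexposed controls.
4. Intake in Bq/day will equal net excretion divided by the ICRP prediction for 1 Bq/day over that person's service, assuming Type S absorption, nose breathing and the measured size.
5. We will vary those assumptions and add lung counts where feasible, since urine results depend strongly on dissolution rate.

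Persistent disagreement with air estimates for the same years will prompt a review of sampling, grouping and respirator use, followed by individual reassessment.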